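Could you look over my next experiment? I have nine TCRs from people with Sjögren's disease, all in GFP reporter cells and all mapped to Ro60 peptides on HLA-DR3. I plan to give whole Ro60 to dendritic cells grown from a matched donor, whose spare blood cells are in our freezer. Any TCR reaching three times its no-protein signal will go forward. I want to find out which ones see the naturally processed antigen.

Dendritic cells make Ro60 and may already display it, so a truly autoreactive TCR could fire without added protein and miss your cutoff. Give both unloaded and loaded wells anti-HLA-DR or its isotype at 10 µg/mL. In the unloaded wells, subtract percent GFP-positive with blockade from that with isotype. Keep any TCR whose drop exceeds replicate noise and an irrelevant TCR's drop. Then judge its response to added Ro60 on that donor's monocytes or mononuclear cells, where baselines may be lower. Blockade shows only HLA dependence, so naming the source requires further donors and Ro60 knockdown.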